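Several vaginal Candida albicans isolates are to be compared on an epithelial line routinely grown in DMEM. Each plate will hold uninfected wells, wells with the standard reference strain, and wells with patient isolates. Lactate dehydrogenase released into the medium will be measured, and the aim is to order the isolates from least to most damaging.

Infect in RPMI-1640 without serum or phenol red, allowing one yeast per 100 cells 24 hours to act. Each reading equals background plus hypha-dependent injury, so relative damage is 100 × (isolate − uninfected)/(reference − uninfected). Serum-free DMEM leaves most vaginal isolates poorly filamented, pushing the numerator toward zero, while the readily filamenting reference sustains the denominator. Different isolates then look equally harmless in an apparently successful assay. RPMI supports their hyphae and makes the numerator measurable. Evidence covers only A431 cells, so compare media first on other lines.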